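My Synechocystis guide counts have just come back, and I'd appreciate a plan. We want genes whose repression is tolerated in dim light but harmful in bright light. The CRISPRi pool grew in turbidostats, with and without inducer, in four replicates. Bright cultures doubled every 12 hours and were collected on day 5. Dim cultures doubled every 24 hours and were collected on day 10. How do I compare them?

Your schedule gives ten generations at both light levels, so use a standard interaction test. False hits from nonlinear scaling are a concern when one pool has doubled more often than the other, and extra calendar days alone do not create that mismatch. Filter out guides with sparse uninduced coverage, then run DESeq2 on the original counts with `~ light * inducer`, taking dim and uninduced as references. Negative interactions passing `lfcThreshold=1` at adjusted P below 0.05 are your candidates. Keep those showing little depletion in dim light, and retest them one strain at a time.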